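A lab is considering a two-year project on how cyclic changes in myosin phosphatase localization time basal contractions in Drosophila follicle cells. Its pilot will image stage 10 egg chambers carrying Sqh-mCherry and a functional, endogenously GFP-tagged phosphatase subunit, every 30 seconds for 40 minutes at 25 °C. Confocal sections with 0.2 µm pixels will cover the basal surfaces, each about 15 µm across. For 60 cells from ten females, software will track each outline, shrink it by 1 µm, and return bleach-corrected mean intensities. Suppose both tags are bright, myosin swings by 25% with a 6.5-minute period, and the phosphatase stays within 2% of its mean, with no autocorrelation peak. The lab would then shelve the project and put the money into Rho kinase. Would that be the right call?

A flat trace could simply mean a poor measurement, so I'll start there. Sampling every 30 seconds gives 13 frames per cycle over about six cycles, which is ample across 60 cells. The tag is bright, functional and endogenous, so weak signal and overexpression are poor explanations. A slow bleach correction shouldn't erase a 6.5-minute rhythm, and the myosin swing shows that the cells are cycling and the focal plane is right.

But does success with myosin show that this readout would catch the phosphatase moving? Myosin's mean can swing because its density in the basal section changes, for instance through recruitment from deeper cytoplasm. The phosphatase needn't move that way. It could shuttle between fibers and the spaces between them within the same section, and averaging over the outline would return the same value throughout. The project is about localization, and the software discards position. With cells about 75 pixels across, the images could hold a strong rhythm that never reaches the trace, and autocorrelation of the mean couldn't recover it.

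Shrinking the outline also removes about a quarter of the area of a roughly round 15 µm cell. Substantial exchange between that rim and the interior should change the interior mean, so the flat trace argues against it. Cycling confined to the rim, however, would go unseen.

None of this tells me the phosphatase does cycle. Steady phosphatase activity opposing pulsed Rho kinase is perfectly plausible. Still, I'm confident that this result can't distinguish that from redistribution within the basal surface, so shelving on it would be the wrong call. I would hold the decision and reanalyze the same movies with the rim included, measuring phosphatase enrichment on fibers and at cell edges against the phase of each cell's myosin cycle. The money should move to Rho kinase only if those spatial measures are flat too.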